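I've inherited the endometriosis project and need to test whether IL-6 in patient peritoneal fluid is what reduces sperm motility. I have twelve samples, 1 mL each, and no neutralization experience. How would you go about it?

I'd first check that IL-6 alone can do it, which costs almost no sample.

- Spin the fluids, freeze 100 µL aliquots, and measure IL-6 by ELISA. Test recombinant IL-6 across that range on washed donor sperm.
- Screen each fluid at 20% and 50% in 50 µL volumes, scoring progressive motility blind at 1, 4 and 24 hours.
- Preincubate inhibitory fluids for an hour at 37°C with azide-free neutralizing anti-IL-6 (start at 1 and 10 µg/mL) or matched isotype. Include medium alone, antibody alone, and IL-6 with and without antibody. Repeat with three donors.

Rescue beyond isotype implicates IL-6, and bead depletion with add-back would confirm it. If nothing rescues, verify the antibody in a STAT3 phosphorylation assay before turning to other candidates, such as TNF.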